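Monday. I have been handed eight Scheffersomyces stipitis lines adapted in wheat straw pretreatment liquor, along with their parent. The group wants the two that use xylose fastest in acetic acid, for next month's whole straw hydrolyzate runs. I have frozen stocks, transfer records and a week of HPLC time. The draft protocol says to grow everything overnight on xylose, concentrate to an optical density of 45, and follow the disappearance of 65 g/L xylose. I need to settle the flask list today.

I should grow every line twice, parent included, on defined medium with either 50 g/L glucose or 50 g/L xylose. In next month's runs the cells will eat glucose first, then have to induce xylose metabolism with acid present. If adaptation improved that step, the draft protocol skips it, and my best line could finish behind the parent. Using only glucose could hide lines with better induced rates, so I need both.

I'll harvest at the same growth stage with sugar left, since running out of glucose can lift repression. Then I'll wash without sugar and pitch promptly into 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration. That makes 72 flasks per replicate.

My rate is xylose consumed divided by the product of time and mean biomass. The shared window must begin at pitching, so that lag counts, and close before any flask runs out.

I'll rank each preculture against the parent and check for a strain × preculture interaction. Evidence for reversals is slim, so the lists may agree. If they don't, the glucose-grown list picks the pair I confirm in hydrolyzate.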